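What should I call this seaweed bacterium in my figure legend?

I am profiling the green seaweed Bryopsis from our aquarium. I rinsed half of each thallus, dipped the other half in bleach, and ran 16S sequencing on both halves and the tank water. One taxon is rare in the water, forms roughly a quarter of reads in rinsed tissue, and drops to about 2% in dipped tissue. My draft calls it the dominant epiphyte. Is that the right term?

Use "closely associated, location unresolved," and give both percentages. An epiphyte would show that drop, but so might an internal bacterium, if bleach damages its DNA within the tissue or removes a numerous external stage. Support for this caution is limited and comes from microalgae, so check your own seaweed. Use fluorescence in situ hybridization with a probe for that taxon and an antisense control, then inspect confocal stacks from the side to see where the signal lies relative to the wall. The decline alone establishes neither location.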